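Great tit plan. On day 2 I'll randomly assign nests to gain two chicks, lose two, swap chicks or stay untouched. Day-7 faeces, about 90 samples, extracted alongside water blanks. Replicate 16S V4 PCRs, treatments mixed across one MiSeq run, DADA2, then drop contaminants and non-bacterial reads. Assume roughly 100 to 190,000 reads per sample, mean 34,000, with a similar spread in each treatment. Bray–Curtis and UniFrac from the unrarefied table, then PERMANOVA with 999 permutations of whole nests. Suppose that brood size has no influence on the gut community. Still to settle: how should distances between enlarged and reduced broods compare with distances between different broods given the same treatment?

I start from what random assignment means if brood size does nothing. Nests will still differ through parents, diet and surroundings, so two broods may be far apart in composition. But the labels enlarged and reduced will have been attached independently of those differences.

My main hesitation is the range of sequencing depth. Bray–Curtis on raw counts responds directly to library size, and unweighted UniFrac responds to the rare lineages that shallow libraries miss. A sample with 100 reads could look very distant from one with 190,000 even if both came from the same community. To create a systematic treatment difference, though, depth would have to track treatment. Here its spread is similar in each group, and treatments are mixed across one run. Shallow and deep samples will be paired about as often within treatments as between them, inflating both sets of distances alike. That could obscure a real effect, so I would use proportions for Bray–Curtis and check the result without the shallowest samples, but under this supposition there is no effect to obscure.

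I also wonder about nestmates resembling one another, which could make within-treatment distances look too small. However, the comparison is between different broods, and permuting whole nests preserves that dependence in the test. The plan already deals with it.

So I expect distances between enlarged and reduced broods to be about the same as distances between different broods given the same treatment, with broadly overlapping distributions, even if both are large. PERMANOVA should assign treatment only the small share of variation expected by chance, with a pseudo-F typical of the permuted values. It will usually be non-significant, with about a one in twenty chance of p below 0.05 for each test.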